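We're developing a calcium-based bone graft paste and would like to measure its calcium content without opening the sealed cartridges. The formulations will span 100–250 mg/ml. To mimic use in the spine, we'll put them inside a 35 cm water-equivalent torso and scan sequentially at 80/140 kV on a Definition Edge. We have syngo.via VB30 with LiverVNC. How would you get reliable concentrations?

Turn off LiverVNC's iodine beam-hardening correction before anything else. In a torso that large, it leaves calcium unsubtracted and makes concentrations roughly a fifth too low, even with a calcium ratio entered.

Next, scan known calcium concentrations inside that torso and regress 80 kV HU on 140 kV HU. Expect a slope around 1.57. Remeasure if size or technique changes, because a larger object raises the sequential slope but lowers the split-filter one.

The fix is established for calcium phantoms at your size and concentrations. Enter your slope and measure the cartridges with the correction off.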